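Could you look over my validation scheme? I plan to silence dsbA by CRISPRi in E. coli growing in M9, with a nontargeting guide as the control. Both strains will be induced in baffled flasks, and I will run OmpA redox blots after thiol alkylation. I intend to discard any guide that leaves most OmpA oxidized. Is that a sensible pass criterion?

The natural first move is to compare shaken cultures and blame a small shift on a poor guide. That could cost you good guides. Even with dsbA deleted, aerated cells keep a substantial share of OmpA oxidized, probably through direct oxidation by air. Much of that share depends on oxygen during growth, so equal shaking will not solve the problem.

Grow the knockdown and nontargeting control in completely full 15 mL screw-cap tubes as well as in flasks. Include a dsbA deletion in both conditions to show what complete loss looks like, and induce for enough generations to dilute existing DsbA and OmpA. Harvest straight into ice-cold trichloroacetic acid at a final 10% (w/v), then lyse and alkylate everything identically on the bench. Compare each strain with the control from its own oxygen condition.

A partial knockdown in your background might respond differently from a deletion, so begin with duplicates. If the tubes separate the strains more clearly and the control remains oxidized, choose your guides from the tube comparison.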